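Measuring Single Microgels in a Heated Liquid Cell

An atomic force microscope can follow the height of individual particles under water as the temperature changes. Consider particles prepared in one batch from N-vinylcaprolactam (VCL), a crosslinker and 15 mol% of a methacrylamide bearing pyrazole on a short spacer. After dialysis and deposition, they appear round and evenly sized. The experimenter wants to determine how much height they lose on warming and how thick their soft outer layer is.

Both questions presuppose that VCL entered the particles. Reaction rates seem to promise this, since the faster methacrylamide should form a core and leave VCL to grow around it. Yet a short-spacer pyrazole comonomer can form particles that VCL never joins. Near 15 mol% feed, these may be essentially pure comonomer, regular in shape and indifferent to temperature. Their constant height is easily blamed on adhesion to the substrate.

Chemical analysis therefore precedes the heated scans. A weighed portion of dialyzed, dried material is examined by proton NMR in deuterated chloroform with a known amount of benzyl benzoate. A pyrazole peak above 6 ppm, free of overlap with this standard, gives the moles of comonomer:

n = n_s × (I/H)/(I_s/H_s).

Here I denotes the integral, H the proton count, and s the standard. With crosslinker neglected, a sample of m grams contains v = (m − nM)/139.2 moles of VCL, where M is the comonomer molar mass. The comonomer fraction is n/(n + v).

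Next, freely dispersed particles are sized at 20 and 50 °C. Equal sizes and absent poly(VCL) peaks point to exclusion, whereas larger, more broadly distributed sizes suggest aggregation. True collapse is supported by a turbidity change, weakening poly(VCL) signals in heavy water, and recovery on cooling.

Exclusion calls for a new synthesis. Long-spacer pyrazole methacrylates are preferred because their incorporation follows the feed between 5 and 15 mol%. Otherwise, the loading is lowered, or VCL and crosslinker are given a head start of about three minutes. The delay moderates enrichment without removing it and is refined from measured composition. Fresh images are needed, since delayed addition can occasionally produce raspberry or dumbbell shapes.

This behavior is tentatively attributed to the hydrophobicity of the growing chains. The evidence extends to only a few pyrazole monomers, so other comonomers need their own analysis, and 15 mol% is no universal boundary.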